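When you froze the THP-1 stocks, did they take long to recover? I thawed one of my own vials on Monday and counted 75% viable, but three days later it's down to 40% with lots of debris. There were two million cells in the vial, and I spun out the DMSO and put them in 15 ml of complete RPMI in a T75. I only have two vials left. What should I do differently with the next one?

THP-1 cells often take one to three weeks to recover, and a dip in the first few days is normal, but 40% is low. My best bet is that yours were too sparse. You had 1.5 million live cells in 15 ml, or 100,000 per ml, and they recover much better at around 500,000 because they depend on conditioning their medium.

For the next vial, I would do the following:

- Thaw quickly at 37°C, dilute gradually into 9 ml of warm medium, and spin gently at 150 g for five minutes.
- Resuspend in 3 to 4 ml of RPMI with 20% FBS, in an upright T25 or one well of a six-well plate. Include fresh glutamine and 0.05 mM 2-mercaptoethanol, and leave out any selection antibiotics.
- Leave them for two or three days, then count. Feed by adding 1 to 2 ml of medium, keeping them above 300,000 live cells per ml, and avoid repeated spins.
- Split at about 800,000 per ml, and return to 10% serum once they are doubling steadily with viability above 90%.

Before thawing again, try rescuing the current flask. Cloudy or rapidly yellowing medium, or particles that multiply overnight, would suggest contamination, in which case discard it and replace the medium. Otherwise, spin the cells at 100 to 150 g for five minutes, which leaves much of the debris behind, and resuspend at 500,000 live cells per ml with 20% serum, even if that means a 24-well plate. Give them a week, and judge by the live cell number, since lingering dead cells hold the percentage down.

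If the second vial also crashes at the right density, suspect the freeze, storage or serum lot. Keep the last vial until you have tried serum that works for someone else's THP-1 cells, or get a fresh culture. Once yours are growing well, test for mycoplasma and bank ten vials at around five million cells each.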